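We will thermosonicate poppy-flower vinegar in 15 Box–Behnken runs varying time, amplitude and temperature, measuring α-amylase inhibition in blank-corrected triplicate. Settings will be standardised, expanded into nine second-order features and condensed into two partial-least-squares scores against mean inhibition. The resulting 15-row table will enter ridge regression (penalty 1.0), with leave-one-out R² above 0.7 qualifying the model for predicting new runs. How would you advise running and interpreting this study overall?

The two partial-least-squares (PLS) scores are built using the inhibition values from all 15 runs, before cross-validation begins. Each held-out run has therefore already helped to shape the predictors used to predict it.

Standardising and expanding the settings beforehand matters little, because these steps use only values fixed by the design. PLS is different, since it chooses the combinations of features that best track the response, noise included. With nine features and 15 runs, a full quadratic fit explains roughly 64% of the variance of pure noise on average, and two PLS scores can capture much of that. Leaving out a run only at the ridge stage does not undo this fitting, and neither does a penalty of 1.0. The leave-one-out R² will be optimistic, and a mediocre model could pass 0.7.

Keep the design and the blank-corrected triplicates, and randomise the run order. Start validation from the raw settings, refitting the scaling, PLS and ridge on 14 runs in each fold before predicting the remaining one. Keep each run's triplicates together as one mean. Alternatively, drop PLS and cross-validate ridge directly on the nine features.

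Apply the 0.7 threshold only to that corrected figure, which will still be imprecise with so few runs. Use the centre replicates to estimate run-to-run error, and confirm predictions with a few fresh runs at new settings before relying on the model.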